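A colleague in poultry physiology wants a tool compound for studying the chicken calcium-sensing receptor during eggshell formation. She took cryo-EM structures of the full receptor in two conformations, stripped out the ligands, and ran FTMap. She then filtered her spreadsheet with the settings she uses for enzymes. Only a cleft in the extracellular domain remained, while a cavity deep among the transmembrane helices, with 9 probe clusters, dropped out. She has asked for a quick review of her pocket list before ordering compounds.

The standard enzyme filter demands 16 clusters in a site's main hot spot, and that is too strict for allosteric pockets inside a GPCR. Such pockets may bind potent ligands with roughly half as many. All cavities compete for a fixed stock of probe clusters, which probably helps to depress the counts, and here a large extracellular domain was competing too. Her 9 is no reason for rejection.

To assess the interior pockets, she should cut each structure down to one seven-helix domain, complete any truncated side chains, and submit it to both FTMap and FTSite. The first ranks single hot spots by cluster count, while the second ranks groups of them by contacts with the protein.

The essential correction is to select by position in those rankings. A pocket stays if either program puts it in the top three, which in FTMap means numbers 0 to 2, in either conformation. For a pocket about to be dropped, she should total the hot spots that share its cavity, starting with centers about 5 Å apart or less, and see whether it now reaches the top three. Support for this pooling is only anecdotal. Counts can set priorities, but there is no validated smaller number to type into the filter. Restoring the deposited ligands and lipids will then show which leading sites are already accounted for.

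Her receptor belongs to class C, whose deep pockets can fall as low as fourth to sixth in FTMap. She should therefore process class C structures with known modulators in the same way, look for a hot spot within 5 Å of each removed compound, and extend the rank limit if needed.

The revised list will still need experimental testing, as nobody knows how often a passing pocket is a false lead. Pockets may be harder to find in structures solved without a modulator, and a blank on the lipid-exposed surface means little because neither program is parameterized for it.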